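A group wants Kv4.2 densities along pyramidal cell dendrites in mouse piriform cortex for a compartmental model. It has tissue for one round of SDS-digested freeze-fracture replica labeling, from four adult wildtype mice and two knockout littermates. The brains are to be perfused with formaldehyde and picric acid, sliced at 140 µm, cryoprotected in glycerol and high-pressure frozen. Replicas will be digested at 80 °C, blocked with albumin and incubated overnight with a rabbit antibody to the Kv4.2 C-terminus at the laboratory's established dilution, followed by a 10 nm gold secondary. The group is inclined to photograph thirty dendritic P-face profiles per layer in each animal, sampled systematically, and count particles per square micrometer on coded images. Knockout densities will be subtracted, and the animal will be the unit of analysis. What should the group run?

The antibody and the fracture face are correctly matched. The Kv4.2 C-terminus is cytoplasmic, so it should be accessible on P-face replicas once SDS has removed the underlying tissue. Fixation could leave material that masks the epitope, but digestion at 80 °C is intended to clear it, and an established antibody dilution gives little reason to spend scarce tissue on optimization. Glycerol protection and high-pressure freezing are likewise appropriate for 140 µm slices.

Nonspecific gold could matter if labeling is sparse, and cross-reaction with Kv4.3 is conceivable. The knockout littermates address both in the same tissue and on the same membrane face. Two animals give only a rough background estimate, but that should suffice unless the specific signal is very weak. Systematic sampling and coded images guard against favoring heavily labeled profiles, while analysis by animal avoids treating thirty profiles as thirty independent mice.

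The remaining limits concern what the numbers mean. Replicas rarely allow a dendrite to be followed to its soma, but the orderly layering of piriform cortex makes layer a reasonable proxy for dendritic position. Ordinary recognition of spiny shafts should exclude most interneurons, although some semilunar cell dendrites may remain. Gold particles also do not correspond one to one with conducting channels. Provided labeling efficiency is similar across layers, which is likely with common processing, the counts will give the relative distribution, leaving overall conductance as a model parameter.

The group should run the experiment as proposed. The knockout-subtracted densities for each layer, with their variation across the four wildtype mice, are a sound basis for distributing Kv4.2 along the modeled dendrites.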